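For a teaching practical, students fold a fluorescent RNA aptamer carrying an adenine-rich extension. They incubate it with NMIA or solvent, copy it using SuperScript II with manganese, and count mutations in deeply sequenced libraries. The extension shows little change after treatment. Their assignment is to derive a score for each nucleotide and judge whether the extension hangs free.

Flexible nucleotides acquire adducts more readily, and those adducts add mutations to the background. Thus treated rate ≈ control rate + k × flexibility, and subtracting the control estimates flexibility up to a scale factor.

Treating k as shared can mislead with NAI and TGIRT-III, where adenine may respond least. The students used NMIA and manganese-based SuperScript II, which detects flexible adenines well. They should divide all the differences by one common normalization factor, as usual. The extension's low scores then suggest that it is paired or otherwise constrained.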